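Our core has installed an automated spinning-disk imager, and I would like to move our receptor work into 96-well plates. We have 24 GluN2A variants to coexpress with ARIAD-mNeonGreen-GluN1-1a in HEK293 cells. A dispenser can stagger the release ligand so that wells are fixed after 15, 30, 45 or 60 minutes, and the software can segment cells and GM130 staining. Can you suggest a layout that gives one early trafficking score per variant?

Most people would start by fitting a slope to Golgi colocalization over time. With GluN1/GluN2A, expect that slope to be near zero even for wild type, which reaches the surface without measurably pooling in the GM130 compartment. Imaging more wells will do little to separate variants on that basis.

Spend the wells on a 60-minute surface endpoint instead. Give each variant paired wells with and without 1 µM ligand, and put wild type on every plate. After seven minutes in 4% paraformaldehyde, label with anti-mNeonGreen and a spectrally separate secondary, then fix again. Keep detergent out of the plate washer. Have the software calculate (surface signal − background) / native mNeonGreen for whole cells, relative to released wild type. Collect 50 or more cells per condition over separate transfections.

This pattern has not held uniformly across labs, so run one validation plate first. Measure wild type by both readouts and add GluN1/GluN3A, whose inside-to-outside GM130 mask ratio should increase by 30 minutes. Proceed if it does and your wild type reaches the surface with an unchanged ratio.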